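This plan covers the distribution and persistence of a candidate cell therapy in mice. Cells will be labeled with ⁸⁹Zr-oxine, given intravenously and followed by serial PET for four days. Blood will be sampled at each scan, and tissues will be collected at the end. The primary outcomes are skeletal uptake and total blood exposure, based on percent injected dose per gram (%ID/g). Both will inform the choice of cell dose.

Both outcomes will be measured under continuous chelator cover. Otherwise, radiometal escaping from dead cells would be scored as circulating or bone-homing cells, an error that control groups can detect but cannot eliminate.

The primary arm will receive intramuscular deferoxamine, 50 mg/kg, half an hour before infusion and three times a day through the final scan. Late treatment is inadequate because bone-bound zirconium is difficult to recover. Any ⁶⁸Ga substudy will substitute gavaged deferiprone, 26 mg/kg.

Removable background will be reported as uptake in an unchelated arm minus uptake in the primary arm. Free-metal arms, with and without drug, will characterize residual background. Stripping of live cells is not expected, but release into drug and buffer will be compared, alongside detergent lysis.

For blood, donor qPCR will be converted using %ID/g = 100 × cells per gram ÷ cells injected. Agreement means a ratio of curve areas near one, regardless of correlation. Tissue validation is lacking, so marrow will be counted apart from bone, and persistent signal will not be equated with survival.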